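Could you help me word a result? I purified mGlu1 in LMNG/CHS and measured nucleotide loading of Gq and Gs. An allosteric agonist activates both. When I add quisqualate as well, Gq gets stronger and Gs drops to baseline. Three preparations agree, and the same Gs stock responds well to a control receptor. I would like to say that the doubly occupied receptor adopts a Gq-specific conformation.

Your receptor was in micelles for every measurement. Detergent, even with CHS, can remove one coupling under one ligand condition while sparing the rest, and your repeats and control cannot exclude that.

Move some of the same preparation into lipid, such as 12% DMPC:CHAPSO bicelles at 2.8:1. Test both G proteins with vehicle, each ligand and the pair, comparing against vehicle in bicelles. If Gs returns, its loss depends on the environment. If it stays absent there and in cells, selectivity is supported. Meanwhile, write: "Gs activation was undetectable with both ligands in LMNG/CHS, which may reflect the missing bilayer and requires testing in lipid."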